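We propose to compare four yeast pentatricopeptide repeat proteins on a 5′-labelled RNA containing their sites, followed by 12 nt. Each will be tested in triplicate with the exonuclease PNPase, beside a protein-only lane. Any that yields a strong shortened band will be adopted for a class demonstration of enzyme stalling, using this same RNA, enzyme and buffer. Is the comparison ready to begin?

Review: Stray nucleases could produce misleading bands, but the protein-only lanes cover that.

I paused over the selection rule, which demands resistance to an oncoming enzyme on top of binding. Stacking requirements like this undercounts binders. A 3′ tail can let PNPase degrade through an occupied site, probably by removing the protein, and 8 nt seems enough in one yeast case. The record across labs is mixed, so any claim about binding would need checking by full-length survival of RNA ending 0–1 nt after the site, with mapping left to Dis3 on tailed RNA.

Your question, though, is which protein stalls PNPase on exactly this substrate. Some candidates may well bind and be swept aside, but they would fail in the classroom too, so rejecting them is correct. Run the comparison as written, keep the tail, and choose by the shortened band.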